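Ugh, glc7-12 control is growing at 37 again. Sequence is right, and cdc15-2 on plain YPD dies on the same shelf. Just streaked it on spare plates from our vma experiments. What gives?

The spare plates are the likeliest culprit. Plates for vma work are usually YPD buffered to pH 5 with 50 mM potassium succinate and phosphate, and glc7-12 grows on that at 37°C, so check the recipe. It's unclear whether the acidity or the buffer salts are responsible, as osmotic support also rescues some glc7 alleles. Your cdc15-2 control shows that the shelf is hot enough for that allele on plain YPD, but it says nothing about those plates.

Streak glc7-12 from the freezer, with cdc15-2 and wild type, on both plain YPD and the spares. Put them side by side at 37°C for two or three days, with duplicates at 25°C. Streak thinly and judge single colonies, since heavy patches can look alive after a few residual divisions. If glc7-12 grows at 37°C only on the spares, your strain is fine, so go back to plain YPD for this control.

Add some of the cells that just grew, too. If they grow on plain YPD while the freezer stock dies, you've picked up a suppressor, which sequencing GLC7 could miss, so restart from the stock. If both grow, measure the temperature at the agar, since a slightly cool shelf could still kill cdc15-2. If that checks out, use an older stock or backcross.

Should you need the vma medium for your experiments, find the cutoff on it afresh, trying 37 and 38°C with wild type alongside, though there may not be a clean one. You won't need one to test a glc7-12 vma double, which should grow very poorly there at 37°C compared with both singles.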